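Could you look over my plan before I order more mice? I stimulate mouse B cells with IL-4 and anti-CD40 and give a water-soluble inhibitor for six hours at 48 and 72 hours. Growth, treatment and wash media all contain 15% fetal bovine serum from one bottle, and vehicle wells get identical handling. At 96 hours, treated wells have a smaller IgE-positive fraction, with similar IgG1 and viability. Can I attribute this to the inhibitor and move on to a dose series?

Most people would compare inhibitor with vehicle within each mouse and then titrate, and that is the right plan here.

Low IgE with steady IgG1 deserves a second look when treatment involves taking serum away. Fetal bovine serum supplies glucocorticoids that promote IgE switching, so two six-hour absences can produce that pattern without any drug. Your cells have the same 15% serum during growth, treatment and washing. Their steroid supply is never interrupted, and there is nothing to replace.

Go ahead and divide each mouse's cells among vehicle and several inhibitor concentrations, keeping solvent and washes equal. At 96 hours, remove receptor-bound IgE with 0.1% trypsin for one minute, quench with cold serum, then fix and stain intracellularly. Record both isotypes and viability, since higher doses may be toxic. Express each IgE percentage relative to that mouse's vehicle value, and treat mice as your replicates.

If the decrease holds, report that the inhibitor lowers the IgE-positive fraction under these conditions. How it does so is a separate question.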